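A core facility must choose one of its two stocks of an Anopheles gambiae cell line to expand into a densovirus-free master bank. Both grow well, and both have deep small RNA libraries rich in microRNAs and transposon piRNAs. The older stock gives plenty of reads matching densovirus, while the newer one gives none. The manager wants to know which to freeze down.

Most people would bank the stock without viral reads. But consider how such a read arises. Viral RNA must be present, the host must process it into small RNAs, and the library must capture them. Good host reads vouch for capture. A zero therefore leaves two explanations: no virus, or virus that goes unprocessed. Processing can differ completely between infected stocks of one line, so the older stock cannot settle this. It follows that the newer stock's status is undetermined. Test it by densovirus PCR or RT-PCR, and bank it only after a controlled negative.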